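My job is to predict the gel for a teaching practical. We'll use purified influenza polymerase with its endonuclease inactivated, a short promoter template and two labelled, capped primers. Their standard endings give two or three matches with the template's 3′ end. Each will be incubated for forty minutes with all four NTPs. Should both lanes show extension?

Primer cleavage is the obvious concern, but the inactivated endonuclease disposes of that.

The extra match makes me pause, since a primer and a nucleotide may contend for one site, and divided resources shortchange somebody. A crowded fungus barely colours in response to a bacterium's signal, possibly because each cell receives too little.

In tilapia lake virus polymerase, three matches reach beyond the template base at +1. The primer sits badly and fails when that base's NTP is supplied, probably by being outcompeted.

So what matters is where my enzyme holds its template. Influenza polymerase seats it one position further in, and is known to use capped primers with either ending equally well. Those are my conditions. I'll predict comparable extension in both lanes, keep both primers, and run the complete nucleotide mix as written.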